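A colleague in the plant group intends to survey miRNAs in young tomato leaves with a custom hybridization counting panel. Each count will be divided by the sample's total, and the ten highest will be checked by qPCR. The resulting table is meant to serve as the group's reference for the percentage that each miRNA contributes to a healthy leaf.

A panel produces counts only for molecules its probes capture, and the total inherits any omission. If an abundant miRNA is missed, all ten checks can pass while all ten percentages are too high. The known case is miR-124 on the nCounter human v1 kit, in one iPS line at the start of Neurogenin induction. For a plant panel, that is grounds for a check.

The main revision is to choose qPCR targets from leaf biology. Our colleague should list the expected miRNAs and test those with missing probes or background counts in reserved RNA, including reactions without reverse transcriptase.

Two or more miRNAs that read well on both platforms should run alongside as anchors. With counts normalized to positive controls, each anchor yields a value for a missed miRNA: anchor counts × 2^(anchor Cq − target Cq). The mean enters the table, with its range, and all percentages are recalculated. The conversion assumes near-doubling and similar responses, so a reference table calls for ratios calibrated against synthetic RNA.

I recommend proceeding with these changes, with every added value identified as a qPCR estimate.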